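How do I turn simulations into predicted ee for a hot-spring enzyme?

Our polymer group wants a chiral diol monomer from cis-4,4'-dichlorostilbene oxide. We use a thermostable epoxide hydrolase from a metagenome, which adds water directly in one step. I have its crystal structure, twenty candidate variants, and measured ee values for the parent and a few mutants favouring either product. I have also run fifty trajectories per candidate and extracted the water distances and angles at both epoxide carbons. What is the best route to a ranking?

Calculate the two competing transition states for each variant in a large DFT cluster model.

It is tempting to count the frames with good attack geometry, but both of your reacting carbons carry aryl rings. Simulated water stays about 2.8 Å or more from the carbon, while the transition state lies near 2.4 Å. The decisive clashes and ring alignment appear to develop over that last stretch. Counts can therefore do no better than chance, however many trajectories you add.

1. Keep as many candidates as you can afford, dropping none because of frame counts. Put the parent and known mutants through the following steps first.
2. Cut out roughly 300–350 atoms, including the substrate, attacking water, catalytic residues and pocket lining. Assign protonation from the mechanism, cap severed bonds with hydrogens, and freeze selected boundary atoms.
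3. Optimize the reactant complex and the transition state for attack at each carbon using B3LYP-D3(BJ)/6-31G(d,p). Try alternative substrate orientations.
4. At the same level, obtain frequencies, zero-point energies and SMD solvation with a dielectric constant of 4. Confirm that each transition state's imaginary mode describes ring opening.
5. Add both corrections to 6-311+G(2d,2p) single-point energies.
6. Take ΔΔE = E(unwanted) − E(wanted), and estimate ee ≈ tanh(ΔΔE/2RT) at your reaction temperature. At 298 K, about 7 kJ/mol corresponds to 90% ee.
7. Require the known reversals to come out correctly, and let your errors define which gaps are ties.
8. Inspect each transition state for side-chain clashes, contacts under about 2.7 Å between the attacking oxygen and ring hydrogens, and attack angles strained away from about 145°. Check the dihedral between the epoxide C–C bond and the attacked carbon's ring, ideally near zero. No one feature explains everything, so rank by energy.
9. Choose large positive gaps, checking the barrier above the reactant complex so that you avoid sluggish enzymes.

The evidence for this procedure is limited and retrospective, which is why step 7 matters. Allow for errors of around 5 kJ/mol, sometimes more, and believe the predicted direction more than the exact ee.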